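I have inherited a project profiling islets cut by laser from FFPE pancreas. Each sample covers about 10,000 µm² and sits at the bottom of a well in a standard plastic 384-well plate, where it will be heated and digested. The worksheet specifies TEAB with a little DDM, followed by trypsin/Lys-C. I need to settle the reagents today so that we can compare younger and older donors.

Does the detergent belong here? I would omit it if these islets were in droplets suspended from Teflon, where adsorption is probably slight and DDM can reduce protein identifications. Even there, labs disagree, and I would run matched samples both ways before committing. But my digests will sit against ordinary plastic wells. Losing scarce protein to those walls is a real concern, and limiting that loss is what DDM is for. I will make up the buffer as written, spread the age groups across the plate and include blanks.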